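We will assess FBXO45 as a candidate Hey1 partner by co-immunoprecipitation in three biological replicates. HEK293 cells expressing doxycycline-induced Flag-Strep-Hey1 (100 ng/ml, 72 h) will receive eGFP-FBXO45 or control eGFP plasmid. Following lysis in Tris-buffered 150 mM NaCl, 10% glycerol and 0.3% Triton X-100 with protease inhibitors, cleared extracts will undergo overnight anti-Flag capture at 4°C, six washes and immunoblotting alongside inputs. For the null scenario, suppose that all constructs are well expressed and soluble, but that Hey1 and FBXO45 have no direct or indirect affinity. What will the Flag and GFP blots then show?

The Flag blot will show Hey1 in both inputs and both immunoprecipitates, while the GFP blot will show eGFP-FBXO45 and eGFP in their respective inputs, with neither appreciably recovered on the beads. Expected sizes are roughly 40 kDa for tagged Hey1, 58 kDa for the fusion and 27 kDa for eGFP.

This follows because the resin captures Hey1 through its tag, regardless of which plasmid was transfected. With no direct or bridged affinity, the soluble GFP proteins remain in the unbound fraction, and six washes should remove nearly all carryover. A long exposure may reveal traces, but faint background will not be scored as binding.

The inputs will confirm that FBXO45 was available, and similar Flag signals in the two immunoprecipitates will confirm that capture worked equally well. Together, these make an empty GFP lane interpretable as a negative result. If all three replicates give this pattern, we will report no detectable association between Hey1 and FBXO45 under these conditions.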